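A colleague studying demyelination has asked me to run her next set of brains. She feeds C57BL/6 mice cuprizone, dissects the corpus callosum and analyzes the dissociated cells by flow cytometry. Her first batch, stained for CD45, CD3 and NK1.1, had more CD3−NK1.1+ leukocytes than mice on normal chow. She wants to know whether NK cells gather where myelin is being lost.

Ordinarily I would call everything CD45+CD3−NK1.1+ an NK cell, but that gate never excludes myeloid cells. In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ cells can display NK1.1, and increased microglial Klrb1c argues for genuine expression. Her increase might involve no innate lymphocytes whatever.

I'll add CX3CR1, F4/80, NKp46 and CD49b, select CD45-high CX3CR1−F4/80− cells, and count the CD3−NK1.1+NKp46+CD49b+ subset. The ALS findings are contested and may not extend to cuprizone, so I'll check whether her original gate falls among microglia and macrophages on a CD45/CX3CR1 plot.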